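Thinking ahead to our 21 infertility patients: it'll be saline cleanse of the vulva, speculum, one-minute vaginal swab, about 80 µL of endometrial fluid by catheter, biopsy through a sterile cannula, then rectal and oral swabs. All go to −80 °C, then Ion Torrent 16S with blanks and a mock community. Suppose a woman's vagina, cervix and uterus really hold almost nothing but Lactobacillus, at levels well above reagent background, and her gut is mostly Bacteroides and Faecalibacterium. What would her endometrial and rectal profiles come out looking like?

16S sequencing reports the relative shares of bacterial DNA in each tube, so stray organisms matter only if they supply an appreciable fraction of the template. Anal bacteria could in principle be carried inward, but you clean the vulva, pass the instruments through a speculum, clear of the perineum, and swab the rectum after the uterine samples are collected. What the catheter might pick up on the way is cervical or vaginal material, which in this woman is more Lactobacillus. With her bacterial load well above reagent background, any trace contaminants would contribute very few reads.

Her endometrial fluid and biopsy should therefore both come out overwhelmingly Lactobacillus, roughly 90% or more of bacterial reads, closely resembling her vaginal swab. Gut genera should be absent or at trace levels. The rectal profile will be clearly different and more diverse, led by Bacteroides and Faecalibacterium, with smaller contributions from other gut anaerobes such as Lachnospiraceae and little Lactobacillus. Exact percentages will shift with extraction and primers, but both profiles should reflect what is really there.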